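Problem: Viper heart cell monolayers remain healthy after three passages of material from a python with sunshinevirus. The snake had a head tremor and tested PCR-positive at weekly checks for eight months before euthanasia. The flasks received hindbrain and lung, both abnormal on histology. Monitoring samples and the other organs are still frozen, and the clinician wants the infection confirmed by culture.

Likely cause: The specimens were poor sources of live virus. Months into infection, brain and lung can show clear lesions yet grow nothing, while shedding from the mouth and cloaca continues. These negative flasks do not exclude infection.

Remedy: Start again with different material.

1. Rank all stored oral-cloacal swabs by qPCR load, including the earliest, and thaw the strongest. The last one collected may not be the best.
2. Vortex and clarify its fluid, filter it at 0.45 µm, and inoculate cells in medium with antibacterial and antifungal agents.
3. Inoculate a second flask with pooled liver and kidney, homogenised and clarified.
4. Passage about weekly beside controls from uninfected snakes. Watch for syncytia and confirm by qPCR of the supernatant.

If nothing grows: Try another high-load swab, since no load is known to guarantee success. This order of preference rests on few animals and may not apply to acute infection or other cell lines, so record which specimens work in your laboratory.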